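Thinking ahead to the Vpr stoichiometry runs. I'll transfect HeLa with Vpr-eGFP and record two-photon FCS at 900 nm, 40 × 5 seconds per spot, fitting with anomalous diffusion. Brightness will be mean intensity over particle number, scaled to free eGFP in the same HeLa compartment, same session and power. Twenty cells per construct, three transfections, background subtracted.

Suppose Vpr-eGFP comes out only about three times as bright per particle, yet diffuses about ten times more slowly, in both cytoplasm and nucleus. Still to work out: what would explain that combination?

First, can the threefold brightness be trusted? The cell interior could change eGFP's output through pH or refractive index, but the standard is the same fluorophore in the same compartment, session and power, so those effects divide out. Incomplete maturation means the ratio may undercount subunits modestly. The reading is roughly three or four Vpr-eGFP per particle, as an average weighted towards brighter species.

Next, how slow should that be? Each fusion is about 40 kDa, so a trimer is about 120 kDa against 27 kDa for eGFP. For compact particles, diffusion time scales with the cube root of mass, giving only about 1.6-fold slowing, or perhaps twofold if elongated. Tenfold slowing from size alone would need roughly a thousand times the mass of eGFP, or tens of megadaltons. Sieving inside the cell lowers that requirement, but not to anything like a trimer.

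A pure Vpr assembly that large would hold hundreds of fusions and be far brighter, and no plausible shift in the standard could turn hundreds into three. The extra drag must therefore come from something unlabelled, which slows the particle without adding photons.

The best explanation is that Vpr forms small oligomers, averaging around three subunits, that associate with host components in both compartments. They could be riding on large complexes or binding transiently to slow structures such as membranes or chromatin.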